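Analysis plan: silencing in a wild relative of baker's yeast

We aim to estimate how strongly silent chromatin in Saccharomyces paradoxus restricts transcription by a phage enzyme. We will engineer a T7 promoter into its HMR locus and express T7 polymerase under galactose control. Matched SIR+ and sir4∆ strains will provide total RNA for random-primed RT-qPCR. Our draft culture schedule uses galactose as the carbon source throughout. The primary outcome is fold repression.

We will add a timed induction and base the primary estimate on its two-hour sample. Both strains will grow in selective 2% raffinose to an OD600 near 0.7. After an uninduced sample is taken, they will receive galactose to 2%, with top-ups to keep density constant. We will verify strong sir4∆ transcription at two hours.

The draft schedule alone could greatly understate the block. At S. cerevisiae HMR with abundant polymerase, repression is around 200-fold at two hours and only around 2.5-fold under continuous galactose, for reasons unknown. That gap is not established in S. paradoxus, so we will also harvest continuous cultures of the same pair at the same density.

For each regime, fold repression will equal the ACT1-normalized sir4∆ signal divided by the ACT1-normalized SIR+ signal. Undetectable SIR+ RNA will yield a lower bound. Polymerase-free strains will show background transcription, and immunoblots will test for equal induction.

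Continuous growth will be accepted if the estimates agree. If early repression is much stronger, we will use timed induction throughout and report its duration.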